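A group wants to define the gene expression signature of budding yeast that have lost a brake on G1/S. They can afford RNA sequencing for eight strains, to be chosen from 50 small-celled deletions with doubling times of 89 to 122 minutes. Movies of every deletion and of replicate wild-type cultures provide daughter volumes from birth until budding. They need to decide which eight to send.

The signature will reflect whatever property selects the strains, so begin with what produces the measurements.

A daughter growing exponentially at specific rate μ for time T reaches V_bud = V_birth × exp(μT). Her log gain is therefore G = μT. Empirically, for doubling times of 86–124 minutes, typical T depends on birth size but hardly on μ. At one birth size,

G_mutant/G_wild = (μ_mutant/μ_wild) × (T_mutant/T_wild).

Only the last factor reports G1/S timing. A growth rate reduced by a fifth lowers G exactly as much as a G1 shortened by a fifth. Choosing the lowest gains could thus yield a signature of slow growth.

It follows that selection should use T with birth size held fixed. Using daughters born at least 100 minutes before recording ends, form ten equal-width bins across the shared central 80% birth-size range and calculate

S = Σ(median T_mutant − median T_wild)/10.

Sequence up to eight strains with the most negative S, provided that they exceed wild-type replicate noise and also show reduced G. The derivation treats mutations like nutrient limitation, so first verify that wild-type timing curves agree across carbon sources spanning these growth rates.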